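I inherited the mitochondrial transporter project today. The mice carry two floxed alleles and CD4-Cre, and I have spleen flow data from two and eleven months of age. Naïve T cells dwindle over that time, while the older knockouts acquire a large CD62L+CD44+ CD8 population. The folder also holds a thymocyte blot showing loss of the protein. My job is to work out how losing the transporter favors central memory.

I should first sort naïve, CD62L−CD44+ and CD62L+CD44+ cells, both CD4 and CD8, at both ages, and run PCR for floxed and deleted alleles. Undeleted cells too rare to show on that blot could have multiplied as the mutants disappeared, turning CD44-high along the way. Even the young mice could be affected. If the population retains the gene, my finding is that mutants fail to persist or compete, and it says nothing about their becoming memory cells. If it is fully deleted, I can pursue altered differentiation or homeostatic expansion.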